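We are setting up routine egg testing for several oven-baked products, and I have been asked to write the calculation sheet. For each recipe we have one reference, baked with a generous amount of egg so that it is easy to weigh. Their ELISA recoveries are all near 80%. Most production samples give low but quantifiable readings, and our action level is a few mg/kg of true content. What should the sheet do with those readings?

Give each recipe a conversion curve from references baked around the action level. Use zero, half, one, two and five times that level, adding diluted premix before baking and calculating content per finished mass. Run replicate extracts beside samples, and have the sheet interpolate between flanking references, never below the lowest. Your generously dosed references could make trace results about twofold too low, because recovery can sink from 80% towards 35–40% as concentration falls, with repeatability intact. This isn't established across recipes, so allow a single factor only where your measurements show constant recovery.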